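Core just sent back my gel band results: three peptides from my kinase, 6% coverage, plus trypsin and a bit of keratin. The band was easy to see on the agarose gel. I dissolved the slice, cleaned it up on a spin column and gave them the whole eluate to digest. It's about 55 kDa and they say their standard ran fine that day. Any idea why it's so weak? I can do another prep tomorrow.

My best bet is that most of the protein never left the spin column. If it was a silica DNA column, denatured protein can bind and then resist elution, especially after a hot melt in iodide without a reductant. Next likeliest is carryover of SDS, chaotrope or agarose, which can hinder digestion or suppress the signal. Trypsin and a little keratin are normal background.

Tomorrow, skip the column and run the sample on a 10% polyacrylamide SDS gel, ideally loading 1 µg or more. Stain with colloidal Coomassie, cut the band tightly with a clean blade and submit it for in-gel digestion with reduction and alkylation. Wear gloves and include a blank gel piece. If it has to come from agarose, crush the slice, heat it in SDS sample buffer and load it warm onto the polyacrylamide gel.

If you do stay with iodide and silica, add fresh DTT or β-mercaptoethanol to about 1% before heating, which may prevent oxidative crosslinking. Adding it only at elution isn't enough. Elute with 0.1% SDS in 20 mM Tris pH 8, check some on a gel and tell the core about the SDS.

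To find out what happened, boil the old column membrane in sample buffer and run that alongside. A strong 55 kDa band means it stayed on the column. Also ask the core about the raw trace, since many missed cleavages suggest poor digestion, while detergent or polymer peaks point to carryover.

If a good band still gives few peptides, have them check that the search includes your exact construct and species, and whether another protein dominates. After that, try a second protease such as chymotrypsin.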